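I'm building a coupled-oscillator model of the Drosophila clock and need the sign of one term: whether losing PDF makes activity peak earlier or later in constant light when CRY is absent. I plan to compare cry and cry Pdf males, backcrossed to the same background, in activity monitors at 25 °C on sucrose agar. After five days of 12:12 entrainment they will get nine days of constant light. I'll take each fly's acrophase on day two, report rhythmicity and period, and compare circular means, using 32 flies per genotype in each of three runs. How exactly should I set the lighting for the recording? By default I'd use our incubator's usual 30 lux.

I need a sign that belongs to PDF loss, so my first concern is whether the lighting could choose it for me. Without CRY, constant light no longer drives the TIM degradation that makes wild types arrhythmic. That makes it tempting to treat intensity as irrelevant and accept 30 lux.

But these flies still see. Rhodopsin pathways reach the clock both through PDF neurons and independently of PDF, and light shifts control of activity between morning and evening oscillators. Suppose dim light mainly reveals the loss of a PDF-dependent delay, so the double mutant peaks earlier. Brighter light could recruit a delaying visual input that PDF normally opposes, so the same mutant peaks later. I don't know that this reversal occurs, but removing CRY does not exclude it, and three runs at 30 lux would never reveal it.

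Backcrossing, one sex and a fixed temperature handle the usual confounds, and 96 flies per genotype should leave enough rhythmic animals. Day two is more ambiguous, because its acrophase combines entrained phase with accumulated period differences. I also recall that these double mutants lose their normal evening peak under 12:12. If the genotypes sit nearly twelve hours apart, circular means cannot distinguish an advance from a delay. The nine days already planned will let me separate starting offset from drift.

I would therefore run both genotypes at two intensities in parallel, 30 lux and roughly 1,000 lux, the latter being my guess at a sufficient contrast. I would use the same white LEDs with neutral-density filters, with irradiance and 25 °C confirmed at the tubes. All groups would entrain at 30 lux and switch to their recording level at the last lights-on, so their histories match. I would then read the day-two difference against the full phase trajectory.

Using 30 lux alone risks building a condition-specific sign into the model. If both intensities agree, I would use that sign for the tested range, and if they disagree, I would make the term depend on light.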